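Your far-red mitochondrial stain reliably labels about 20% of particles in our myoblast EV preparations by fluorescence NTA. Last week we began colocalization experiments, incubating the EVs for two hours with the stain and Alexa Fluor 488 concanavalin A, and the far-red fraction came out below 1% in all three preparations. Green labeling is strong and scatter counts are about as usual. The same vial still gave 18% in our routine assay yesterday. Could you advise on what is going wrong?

My best bet is that the concanavalin A (ConA) is interfering with staining during the shared incubation. Despite their different targets, adding the two together can nearly abolish the far-red signal. The mechanism is uncertain, but ConA may block dye access, quench the dye or bind it. ConA stocks also often contain azide, which can suppress any uptake that depends on membrane potential.

Incubate with the mitochondrial stain first, at room temperature in the dark, then add ConA without washing and continue to about two hours in total. The best interval is not established, so start with an hour. Compare each channel's positive fraction with a matched single stain, since some loss can remain. If it exceeds replicate variation, add ConA for only the last 15 to 20 minutes or use less. Titrate it from about 1 to 20 µg/mL, and desalt the stock if it contains azide.

The next candidate is the incubation itself, if the time, temperature or buffer differs from your routine assay. Dye can leak from vesicles or adsorb to plastic over two hours, which a shorter protocol and low-binding tubes should limit. Bleaching is also possible if you record green first, so read far-red first and advance fresh sample between pairs of recordings. Finally, ConA could be aggregating the stained subset, since losing 20% of particles can hide within normal count variation. Less lectin would help there.

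To separate these, split one preparation into six tubes: routine stain, stain alone under the two-hour conditions, ConA alone, both labels together, sequential labeling, and both labels with the ConA preblocked using 200 mM methyl alpha-D-mannopyranoside. Read far-red first throughout.

If stain alone fails at two hours, the conditions are responsible. If the combined tube now works, it was bleaching. Rescue by the sugar implicates ConA binding to the vesicles, through aggregation or interference at the membrane. Failure despite the sugar points to dye sequestration or an additive, and rescue by desalting would confirm the additive.

Should sequential labeling also fail, replace ConA with an azide-free green antibody against CD81 or CD63, bearing in mind that these label a narrower population. Include both labels in buffer alone as a blank. Also check that your instrument can follow the same particle in both channels, which takes rapid laser switching and colocalization software. Otherwise, you would need single-vesicle flow cytometry or microscopy.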